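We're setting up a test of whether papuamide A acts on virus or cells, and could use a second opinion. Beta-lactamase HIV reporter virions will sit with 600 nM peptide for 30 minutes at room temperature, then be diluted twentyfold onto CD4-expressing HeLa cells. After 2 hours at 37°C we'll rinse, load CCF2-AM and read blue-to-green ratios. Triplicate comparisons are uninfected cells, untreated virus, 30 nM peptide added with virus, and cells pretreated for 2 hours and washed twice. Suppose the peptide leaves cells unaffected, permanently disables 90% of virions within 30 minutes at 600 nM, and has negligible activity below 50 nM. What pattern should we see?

I'm thinking first about what this dilution design relies on. It works for an agent whose effect on virions persists after dilution, while the free agent falls below its active concentration. Here the damage is permanent, and 600 nM diluted twentyfold is 30 nM, below the 50 nM threshold. Could a lipophilic peptide ride along on virions and act on the cells? It would need to inhibit there despite the low overall concentration, and you have stipulated that cells are unaffected, so I can dismiss that.

The reporter also assumes that enzyme stays inside particles until fusion delivers it to the cytoplasm. A membrane-active peptide might release some beta-lactamase, but free enzyme does not readily enter cells, and you rinse before loading the dye. It would take substantial cytoplasmic delivery to hide a 90% loss, which is implausible. The assay would miss a defect arising only after fusion, but envelope damage is the natural expectation for this kind of peptide, and that should block entry.

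Finally, the readout needs fusion-competent cells and an unsaturated signal. HeLa cells supply CXCR4, so CD4 suffices for an X4 envelope, whereas an R5 envelope also needs CCR5. A large excess of virus would compress the apparent inhibition, so I would use an input within the linear range.

I expect uninfected cells to stay green with a low baseline ratio, and untreated virus to give a high blue-to-green ratio. Both 30 nM peptide added with virus and the pretreated, washed cells should match untreated virus. Only virus preincubated at 600 nM should drop, to roughly 10% of the untreated signal after subtracting the uninfected baseline. That pattern would correctly indicate lasting action on the virion.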